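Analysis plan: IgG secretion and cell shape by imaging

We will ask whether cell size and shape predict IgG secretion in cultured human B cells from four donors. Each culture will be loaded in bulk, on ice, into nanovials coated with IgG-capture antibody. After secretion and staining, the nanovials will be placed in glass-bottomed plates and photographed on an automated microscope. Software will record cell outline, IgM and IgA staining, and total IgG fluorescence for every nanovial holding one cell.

Sample preparation will include a blocking step, because cold loading of these cells leaves false IgG signal on nanovials with IgM-positive occupants. That signal is on the nanovial itself, so reading it by microscope and subtracting the surrounding image background will not remove it.

Before loading, 244,000 cells in 50 µL will receive 5 µL of soluble anti-IgG, for 25 µg/mL in the suspension. With no intervening wash, they will be mixed on ice with about 1.4 nanovials per cell, given 1 mL of biotin-free medium, and kept still on ice for one hour. Nanovials will be strained and rinsed twice with 1 mL of wash buffer, removing free cells and any blocker that could compete during capture. They will then rotate in blocker-free medium at 37 °C for 30 minutes and be stained on ice.

We expect a reduced, nonzero background. Within each donor's sample, nanovials holding IgM- or IgA-positive cells will supply the reference distribution. Secretion will be judged against that distribution before it is related to size and shape.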